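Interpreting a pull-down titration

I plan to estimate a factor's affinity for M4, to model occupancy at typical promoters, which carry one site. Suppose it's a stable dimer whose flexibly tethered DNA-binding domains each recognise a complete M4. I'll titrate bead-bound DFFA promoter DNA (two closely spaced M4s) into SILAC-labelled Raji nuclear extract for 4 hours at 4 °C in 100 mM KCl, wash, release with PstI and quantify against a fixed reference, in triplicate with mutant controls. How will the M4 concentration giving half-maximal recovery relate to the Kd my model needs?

The obvious reading is that half-maximal recovery occurs when free M4 equals the Kd, so the midpoint could go straight into your model. That requires each binding event to involve one independent site.

Your bait, however, offers two sites to a dimer that can grip both. Once one domain binds, its partner is held near the second M4 at a high effective concentration, very roughly micromolar to millimolar for tethers spanning several nanometres. Whenever that greatly exceeds the single-site Kd, double binding dominates. Washing adds to the bias, because a domain that lets go can rebind while the other holds on. Counting two sites per DNA corrects only a factor of two, and neither replicates nor fully mutated controls reveal the effect.

With flexible tethers and adjacent sites, expect avidity to win. The midpoint will probably lie well below the Kd you need, potentially by orders of magnitude, and would overpredict occupancy at typical promoters. Use DNA with just one intact M4, preferably in a wash-free equilibrium assay such as fluorescence anisotropy with purified dimer.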